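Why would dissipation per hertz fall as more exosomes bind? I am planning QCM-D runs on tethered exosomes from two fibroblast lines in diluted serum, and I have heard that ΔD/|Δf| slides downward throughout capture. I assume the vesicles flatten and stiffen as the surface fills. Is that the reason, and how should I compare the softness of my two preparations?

Expect the slide, in serum as well as buffer. ΔD goes approximately as |Δf|^0.85, which puts the ratio about 40% higher at 5 Hz than at 50 Hz.

It need not mean flattening. Simulated rigid spheres held about 10 nm or more off the surface produce this behavior solely through hydrodynamic interaction with their neighbors. Their frequency shift keeps pace with coverage while dissipation lags. That shows fluid coupling is sufficient, without proving it is the only contribution in real exosomes.

The ratio probably flattens out at around 1% coverage, but that plateau has not been established. Don't try to reach it by drawing a line to zero shift, because the answer will change with the points you include.

For your two lines, keep serum dilution, tether, overtone and frequency normalization the same, and match vesicle size before interpreting anything as softness. Zero both signals in the running medium just ahead of capture. Then take an |Δf| that the weaker preparation reaches well above noise, and compare the two ΔD values at that point.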